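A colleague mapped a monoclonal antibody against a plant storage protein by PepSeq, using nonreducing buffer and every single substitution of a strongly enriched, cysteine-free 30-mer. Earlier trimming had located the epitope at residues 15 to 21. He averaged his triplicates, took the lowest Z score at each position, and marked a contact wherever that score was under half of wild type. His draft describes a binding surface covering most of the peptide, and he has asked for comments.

The extended surface is not supported, because taking the minimum lets one amino acid decide every call. He should first check which replacement supplied each flanking minimum. Cysteine is the likely source of many, since introducing it tends to weaken PepSeq enrichment regardless of position. Any expectation that it should help by making bivalent dimers points the wrong way.

He should replot the data outside residues 15 to 21 by the amino acid introduced, with the wild-type range marked. The median of cysteine-variant Z divided by wild-type Z will measure the penalty for his antibody. This is worth reporting, as support for the effect is still narrow. The other amino acids will probably scatter on both sides of wild type, sometimes widely, so simply deleting cysteine will not rescue his halving rule.

He should then count, at each position, the substitutions with mean Z below 5, and use at least 12 of 19 as a working definition of critical. Those positions should fall within the trimmed epitope. A position where only cysteine destroys the signal should come off the contact map.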